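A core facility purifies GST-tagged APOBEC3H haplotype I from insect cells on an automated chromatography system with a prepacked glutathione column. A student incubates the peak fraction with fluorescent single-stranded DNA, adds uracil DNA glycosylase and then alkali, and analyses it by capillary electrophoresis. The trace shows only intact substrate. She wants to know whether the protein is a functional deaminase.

**1. Does the trace show that the enzyme is nonfunctional?**

No. The peak fraction is an eluate, and this fusion can lose all detectable activity on elution, whichever instrument reads the result.

**2. What should she do next?**

She should capture fresh protein on loose glutathione beads, wash them and immediately incubate them, suspended, with the DNA. She then processes the supernatant as before, alongside E56A mutant and glycosylase-free controls.

**3. Evidence for this loss is thin, so how can she check it?**

She can compare equal amounts of bound and eluted protein from one batch. Product from beads alone implicates elution.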